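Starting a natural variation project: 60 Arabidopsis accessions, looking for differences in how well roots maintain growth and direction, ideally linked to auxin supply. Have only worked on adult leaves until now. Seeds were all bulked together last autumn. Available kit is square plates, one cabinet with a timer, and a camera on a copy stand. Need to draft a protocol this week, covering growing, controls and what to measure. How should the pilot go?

Start with about eight diverse accessions, including Col-0, in two independent runs, to learn whether differences are repeatable before tackling all 60. Add aux1 as a direction control and wei8 for reduced auxin synthesis, if available.

Sterilise seed, stratify for four days at 4°C, and sow on half-strength MS with 0.5% sucrose and 1% agar, pH 5.7. Seal with micropore tape and stand plates vertically at 22°C, with 16 hours of light at about 100 µmol/m²/s. On day five, transfer seedlings to test plates, five each of one accession and Col-0, using three plates per accession and treatment. Record germination, since late starters mimic slow growers, and shuffle plates daily.

Routine lighting can hide weak auxin supply, so also run untreated vertical plates with two hours of light to trigger germination, three days in foil, then four in continuous light. Photograph these undisturbed on day seven. This can make wei8 roots wander and their meristems degenerate. Accessions may respond differently, so check that wei8 separates clearly from Col-0 before trusting a negative.

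Compare solvent alone, the synthesis inhibitor L-kynurenine (try 1 and 5 µM on Col-0 first), and inhibitor plus about 10 nM IAA. Rescue supports a link to supply, though uptake and sensitivity also vary. If chemicals must wait, begin with untreated plates.

Mark root tips at transfer and photograph daily for three days against black card, with a ruler. Measure new growth, deviation from vertical and straightness in Fiji. Then turn the plates 90 degrees and record tip angles at 4, 8 and 24 hours. Always photograph from the same side, or skew changes sign.

Scale up using the schedule and traits that rank accessions consistently, in randomised batches sharing Col-0.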